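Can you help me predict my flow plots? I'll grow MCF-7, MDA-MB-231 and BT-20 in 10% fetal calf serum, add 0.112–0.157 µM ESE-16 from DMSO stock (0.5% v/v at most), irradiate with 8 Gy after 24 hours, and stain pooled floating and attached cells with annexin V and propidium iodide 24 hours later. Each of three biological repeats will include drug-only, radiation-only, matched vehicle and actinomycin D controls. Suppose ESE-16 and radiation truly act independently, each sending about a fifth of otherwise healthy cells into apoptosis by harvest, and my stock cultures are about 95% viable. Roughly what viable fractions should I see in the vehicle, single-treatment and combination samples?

The DMSO catches my eye, since 0.5% is at the upper end of routine use and the cells sit in it for 48 hours. Could it lower your baseline? These lines generally tolerate that exposure, and substantial killing usually takes concentrations of a few percent. I'd expect a loss of a percentage point or two at most, which is small beside your treatment effects and would show in the matched vehicle anyway. So I'll keep the baseline at about 95%.

Each treatment spares four fifths of the healthy cells, giving 0.95 × 0.8 = 0.76. Independence means that the surviving fractions multiply, so together they give 0.95 × 0.8 × 0.8, or about 0.61. Because you pool floating and attached cells, the dying ones should appear in the annexin-positive quadrants, with the later stages also taking up propidium iodide.

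In the double-negative quadrant, expect roughly 95% for vehicle, 76% for either ESE-16 or radiation alone, and 61% for the combination.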